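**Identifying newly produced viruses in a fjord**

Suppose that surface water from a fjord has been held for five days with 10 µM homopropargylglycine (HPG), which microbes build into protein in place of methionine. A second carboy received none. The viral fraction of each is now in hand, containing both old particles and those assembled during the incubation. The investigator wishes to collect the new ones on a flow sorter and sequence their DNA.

Most workers would first attach a fluorescent azide in a 15–30 minute copper click reaction, as they would for cells. Virions, however, lie close to the sorter's detection limit, and that treatment can leave them indistinguishable from noise. **Begin instead with a long, oxygen-free reaction in very dilute dye.** This can raise brightness and lower background while leaving DNA fit for sequencing. Excluding oxygen preserves catalytic Cu(I) and should limit DNA damage. Dilute dye probably reduces nonspecific binding but needs longer to react.

1. Concentrate sample and control on 100 kDa filters, and wash three times with 0.02 µm-filtered PBS.
2. Bubble every buffer and reagent with argon.
3. Add fresh cocktail to give about 250 µL containing 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and **0.1 µM AF647-picolyl-azide**.
4. Close the tubes with little headspace and leave them for **six hours** in darkness at room temperature.
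5. Wash on 100 kDa filters, counterstain with SYBR Gold, keep at 4 °C and sort within 12 hours.
6. Gate AF647 against side scatter, taking the threshold from the no-HPG control, which also exposes overlapping chlorophyll fluorescence.
7. Verify both stains on sorted particles by microscopy.
8. Lyse by liquid nitrogen freezing and alkaline treatment, then perform multiple displacement amplification and sequence.

Six hours is a working default with limited evidence behind it. For unfamiliar water, divide both concentrates between 30 minutes and six hours. Compare separation at fixed instrument settings, and contig recovery at equal particle numbers and sequencing depth. Adopt the shorter time only if it resolves the labeled population adequately. Test separately if you need intact genomes or infectivity, and expect poor recovery of RNA viruses and genomes under 10 kb.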